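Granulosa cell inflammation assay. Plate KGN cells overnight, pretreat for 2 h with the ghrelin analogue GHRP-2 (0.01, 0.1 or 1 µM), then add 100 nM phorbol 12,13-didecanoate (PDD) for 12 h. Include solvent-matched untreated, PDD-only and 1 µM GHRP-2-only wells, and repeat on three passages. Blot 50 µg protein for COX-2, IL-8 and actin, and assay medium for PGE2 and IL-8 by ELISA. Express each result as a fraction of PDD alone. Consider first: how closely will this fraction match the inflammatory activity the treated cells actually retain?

Your cells spend two hours with a peptide receptor agonist, then meet PDD, which activates PKC within minutes and drives COX-2 and IL-8 production over hours. If the combination killed cells, the medium would contain less product and mimic suppression. However, GHRP-2 at 1 µM or below is unlikely to be toxic, and PDD exposure is the same in the reference wells. Halving secretion would take roughly half the cells being lost, which would be conspicuous, and cell loss alone would not lower COX-2 relative to actin in equally loaded lanes.

As the hours pass, the cells begin downregulating PKC, so the response might be fading at harvest. COX-2 and IL-8 production outlast the initial signal, though, and the medium retains what was secreted. With both agents present throughout, twelve hours is a reasonable sampling point, with blots showing the endpoint and ELISAs the accumulated output.

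The fraction should therefore track the retained COX-2, PGE2 and IL-8 response well, within ordinary assay precision, with the ELISAs more quantitative than the blots. It includes basal output, so subtract your untreated value from both numerator and denominator if you want only the PDD-induced portion.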